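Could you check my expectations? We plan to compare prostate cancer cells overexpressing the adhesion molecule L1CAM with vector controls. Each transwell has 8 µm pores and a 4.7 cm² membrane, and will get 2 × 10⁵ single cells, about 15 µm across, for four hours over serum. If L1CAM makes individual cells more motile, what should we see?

You should see more L1CAM cells underneath. I did pause over your lines differing in something besides motility, since any second influence on a readout can be mistaken for the one you want. Nucleic acids in cell extracts, for instance, can mimic protein binding in assays of a probe's tumbling, probably by thickening the solution.

In transwells the extra influence is probably adhesion: crowded for long enough, sticky cells hold each other on top and look slow. That requires close neighbours, which your cell number would supply in a 24-well insert. But your cells occupy about 0.35 cm² out of 4.7, or under a tenth, and your run is brief. These are already the conditions for measuring individual movement. Go ahead as planned, count the undersides, and read the L1CAM-to-vector ratio in the ordinary way.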